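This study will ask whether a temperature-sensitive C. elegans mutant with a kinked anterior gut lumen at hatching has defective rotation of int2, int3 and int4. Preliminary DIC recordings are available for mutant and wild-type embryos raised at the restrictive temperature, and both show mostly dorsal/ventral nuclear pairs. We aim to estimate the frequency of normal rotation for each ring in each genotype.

The primary outcome will be cell boundary position. Nuclei can adopt dorsal and ventral positions in unrotated rings, so the DIC recordings cannot exclude a severe defect. Their error rate in this genotype is unknown, and we will check it by scoring the same rings both ways.

Embryos carrying differently coloured intestinal and general membrane reporters will be imaged about every eight minutes, from before rotation through the 395–440 minute stage. We will confirm this window in wild type at our temperature. Transverse reslices will be oriented by the ventral neurons and the hypodermis separating the dorsal muscle quadrants.

A ring will count as rotated if both boundaries have moved in the same direction and its cells are roughly centred dorsally and ventrally. Boundaries near the midlines, or a single displaced edge, will not qualify. Tracking the original right cell will distinguish normal turns, clockwise from the anterior, from reversals. Second rings containing three or four cells will be reported separately as intercalation failures.

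Each ring will be compared with stage-matched wild type, allowing for some incomplete controls. An unc-6 control must show nearly universal int3 and int4 failure before we accept the scoring.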